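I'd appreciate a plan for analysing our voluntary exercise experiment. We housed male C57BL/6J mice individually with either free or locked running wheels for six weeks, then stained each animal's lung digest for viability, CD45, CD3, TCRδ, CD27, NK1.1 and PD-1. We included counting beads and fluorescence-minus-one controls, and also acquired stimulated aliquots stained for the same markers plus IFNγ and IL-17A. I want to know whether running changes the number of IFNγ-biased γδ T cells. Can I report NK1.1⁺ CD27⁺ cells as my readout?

Yes, that readout suits your experiment. NK1.1 becomes misleading in FVB/n mice, whose CD27⁻, IL-17-biased cells, including lung Vγ6⁺ cells, carry more of it than their CD27⁺ cells do. There you would rely on CD27 and drop the NK1.1 requirement. Your animals are C57BL/6J, where NK1.1 goes with the CD27⁺, IFNγ-biased subset, so the standard analysis applies.

1. Code the files so that you cannot see the housing group. Check compensation and remove any stretches of unstable flow.
2. Gate single, viable CD45⁺ lymphocytes, followed by cells positive for both CD3 and TCRδ.
3. Display CD27 against NK1.1 and position the quadrants with your fluorescence-minus-one tubes. Use the same boundaries for both groups within each acquisition day.
4. Record the double-positive events for each mouse. Inspect them for CD3-bright, PD-1-high cells, since more than a few would suggest that Vγ6⁺ cells are spilling into the gate.
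5. Calculate cells per lung as (gated events ÷ bead events) × beads added ÷ fraction of the digest stained. Keep the raw event counts alongside, because this population is small and low counts make estimates noisy.
6. Express the population as a percentage of γδ T cells too. Keep absolute number as the main outcome, since a change in the large CD27⁻ compartment can move that percentage by itself.
7. Decode the groups and compare runners with controls, treating each mouse as one replicate. Show individual values and the difference with its confidence interval.
8. Present IFNγ and IL-17A frequencies from the stimulated aliquots as the functional companion to those counts.

Label the result as NK1.1⁺ CD27⁺ γδ T cells. That population is enriched for IFNγ producers, although it will not contain every cell able to make the cytokine.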